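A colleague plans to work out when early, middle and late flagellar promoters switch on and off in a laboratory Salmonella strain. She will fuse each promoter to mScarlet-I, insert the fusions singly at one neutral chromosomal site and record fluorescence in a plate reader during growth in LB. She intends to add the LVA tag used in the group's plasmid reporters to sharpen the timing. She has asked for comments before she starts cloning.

A quick reading of these plates could report that a flagellar promoter never turns on when it is actually active. In at least one Salmonella strain, LVA and AAV reporters, including mScarlet-I, fall below plate reader detection as single chromosomal copies. That happens even with a strong promoter, and even though the same reporters are readable on plasmids. One gene copy probably supplies too little protein, although the mechanism isn't settled.

She should begin with the slower ASV tag and switch to mNeonGreen. That combination is about 40% dimmer than untagged protein, stays visible, and loses half its signal within about an hour after translation stops. With mScarlet-I, ASV takes something like three hours to remove a comparable share, which would blur the ends of the expression windows.

Her promoters and site may behave differently, and results are not consistent between labs. A pilot should therefore come before the full set.

1. She should integrate untagged, ASV and AAV versions at her chosen site, preferably using the promoter she expects to be weakest.
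2. She should read three independent cultures of each next to nonfluorescent cells. Unless the untagged version is clearly visible, she cannot blame a missing signal on a tag.
3. While the promoter is active, she should add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, then take fluorescence and OD600 readings every 10 minutes for three hours.
4. She should plot tagged signal as a fraction of untagged signal, since protein that is still brightening can conceal degradation.

If AAV is easy to see, she can select whichever decay rate separates the promoter classes. If it is dark, she should use ASV, provided it is visible and fast enough. If neither works with mNeonGreen, she should move to a plasmid, where AAV is preferable because LVA is no faster and makes cells more variable. I recommend cloning the three pilot strains now and dropping the LVA design.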